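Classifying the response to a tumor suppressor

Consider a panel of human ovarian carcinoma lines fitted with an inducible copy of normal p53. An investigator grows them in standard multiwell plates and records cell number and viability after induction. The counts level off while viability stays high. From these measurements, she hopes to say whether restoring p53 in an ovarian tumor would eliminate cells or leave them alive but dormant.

Growth on plastic can conceal apoptosis that p53 would trigger in a tumor. Measure death primarily in colonies embedded in Matrigel, keeping monolayers for comparison. Apply live and dead stains to intact gels, because extraction may lose dead cells, and stain parallel cultures for cleaved caspase-3. Apoptosis is indicated when caspase staining and dead / (live + dead) both exceed vehicle values in the same format. Arrest may occur as well. The supporting evidence comes from Kras-driven mouse lung cancer, and findings vary among laboratories, so test the format dependence in the ovarian lines themselves.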